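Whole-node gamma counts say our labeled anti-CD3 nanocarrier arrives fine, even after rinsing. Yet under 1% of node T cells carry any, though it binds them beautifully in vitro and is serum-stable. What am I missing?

Most likely the carrier reaches the node but not its T cells. Whole-node counts include the capsule, sinuses and attached lymphatics. Lymph-borne particles are captured by subcapsular and medullary sinus macrophages, and the conduits into the T cell zone exclude material above roughly 70 kDa. Rinsing removes little of that trapped carrier, and your in vitro assay bypasses the barrier.

The quickest test is to section nodes at about 4 and 24 hours with adjacent tissue left on, using fluorescent carrier or autoradiography, and stain for CD169, LYVE-1 and T cells. Scan whole sections, including their margins, and measure the share of signal in each compartment. Signal in the rim, medulla or attached vessels with an empty paracortex confirms trapping. Include an isotype carrier, since similar whole-node counts would suggest that accumulation owes little to targeting.

If it is trapped, use Fab or Fc-silent antibody to reduce macrophage capture, although that alone won't open the barrier. Penetration may require a small cargo released in the sinus. Alternatively, target circulating T cells intravenously or load them ex vivo, and let them carry it in, bearing in mind that anti-CD3 can activate or deplete them.

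If signal lies in the paracortex, suspect your cell assay. CD3 engagement causes internalization and masks staining, so carrier-positive cells can leave a CD3 gate. Gate on Thy1 or CD4 and CD8, and run preloaded cells through your dissociation to check for signal loss.

Finally, if counts and carrier fluorescence disagree, check node extracts for released radiolabel, because serum stability doesn't exclude intracellular breakdown.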